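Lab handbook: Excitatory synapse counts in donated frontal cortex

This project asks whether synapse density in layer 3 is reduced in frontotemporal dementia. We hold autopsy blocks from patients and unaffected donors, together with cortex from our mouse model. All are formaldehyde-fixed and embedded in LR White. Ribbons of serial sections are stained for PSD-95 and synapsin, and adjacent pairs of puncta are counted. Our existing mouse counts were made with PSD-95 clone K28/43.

Start with clone K28/77 for this project, and validate it on the autopsy blocks before counting. K28/43 labels mouse and surgical human cortex well, but can give almost no specific signal in identically processed autopsy cortex, which would look like massive synapse loss.

1. Obtain K28/77, with K28/74 and K28/37 as alternatives. These siblings come from the same immunization as K28/43 and label autopsy, surgical and mouse tissue.

2. If staining fails, try further siblings, including archived ones, before altering the protocol. Failure can be confined to one clone, whereas weaker fixation can compromise other targets and resin removal damages ultrastructure.

3. If there are dozens of candidates, prescreen to save tissue. Transfect about half of a COS-1 culture with PSD-95 and a marker. After three days, pellet, fix and embed it like the cortex. Stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and advance scores of at least 2.

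4. Titrate on serial 70 nm sections from several of our donors. This step matters most, because neither cells nor mouse blocks model their postmortem history. Co-label with synapsin and an independent PSD-95 antibody. True puncta usually span at least two sections, adjoin synapsin, and avoid nuclei and inhibitory synapses. Exclude lipofuscin, which fluoresces on its own.

5. Define synapses with the reference marker, then rank clones on sensitivity (synapses detected per unit volume) and specificity (synapses detected divided by all the candidate's puncta). Both are needed, since clean staining can still miss most synapses.

6. Use the chosen clone throughout, restaining the mice too, so that antibody differences cannot masquerade as group differences. Reproduce any density drop with a second clone.

The autopsy evidence is limited and qualitative. It provides no correction factor and no assurance that working clones recover the densities of surgical tissue.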